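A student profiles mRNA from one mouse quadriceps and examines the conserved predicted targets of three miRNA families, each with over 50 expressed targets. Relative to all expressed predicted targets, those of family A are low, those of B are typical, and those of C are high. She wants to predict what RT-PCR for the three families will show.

**What order of abundance should she predict?**

She should expect A to be the most abundant and leave B and C unranked. Lowered targets suggest an abundant miRNA, which she can support with one-sided Wilcoxon rank sum and Welch tests on log expression, both at p < 0.1. Putting C last is tempting, but families with raised targets are not detectably scarcer than those with unshifted targets.

**If C is characteristic of brain, doesn't its absence explain the high targets?**

That does not follow, since B may be equally scarce in muscle. Once a miRNA is too rare to repress measurably, having less should change little. She should inspect the genes themselves, because raised sets tend toward longer, GC-poorer 3′UTRs. These properties might contribute, although a causal role is unproven.

**How should she validate predictions across many families?**

She should compare measured abundance for lowered versus unshifted families, then separately for raised versus unshifted families. A single correlation could be driven entirely by families like A, while appearing to confirm a claim about families like C.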